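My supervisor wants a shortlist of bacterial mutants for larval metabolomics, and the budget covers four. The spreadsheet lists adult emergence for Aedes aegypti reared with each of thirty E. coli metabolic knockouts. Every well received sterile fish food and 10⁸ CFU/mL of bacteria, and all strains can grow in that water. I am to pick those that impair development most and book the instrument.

I cannot rank from this sheet. Such a heavy inoculum probably feeds the larvae itself, so my best candidates could look perfectly normal. Retesting only the current hits would never recover them.

Before booking, I will rerun all thirty from about 10³ CFU/mL, keeping 10⁸ as a rescue comparison. That starting dose rests on limited evidence, so I will check that wild type develops reliably. Plating water and washed larvae will reveal poor growers and colonizers. The four slots go to mutants that impair development from a low start despite normal counts.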